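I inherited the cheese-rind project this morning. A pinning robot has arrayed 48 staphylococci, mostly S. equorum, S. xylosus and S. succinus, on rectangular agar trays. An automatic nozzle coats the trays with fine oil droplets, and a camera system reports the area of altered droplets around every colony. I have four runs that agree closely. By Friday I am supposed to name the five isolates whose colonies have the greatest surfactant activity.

The natural first move is to sort by area and take five. But what does the camera see? It sees surfactant that has travelled. These species may make different molecules, and a poorly soluble one could sit at the colony and score badly. Four runs would simply repeat that bias.

I need a readout without the journey. I'll grow unsprayed trays alongside sprayed ones, from three independent cultures. Each unsprayed colony goes into 500 µL of sterile water for a 10-second vortex, with optical densities matched if growth differs. I'll photograph 20 µL drops after a minute on flat Parafilm and scale the diameters so that water is zero and 1% SDS is one.

Could I test only the leaders? No, because the isolate I'm missing might be near the bottom, and I have no good estimate of this error's size. I'll do all 48, plot spreading against halo width and repeat the mismatches. My five will come from the drop ranking, with halos listed separately and a note that water may miss very hydrophobic peptides.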